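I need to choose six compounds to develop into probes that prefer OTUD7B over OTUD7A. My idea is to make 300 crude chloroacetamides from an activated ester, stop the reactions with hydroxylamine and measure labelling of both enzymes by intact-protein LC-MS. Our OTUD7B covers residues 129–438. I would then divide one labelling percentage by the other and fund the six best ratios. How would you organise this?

Get your selectivity ratios from purified compounds, because the crude screen cannot supply them. Your OTUD7B construct loses its MS signal with hydroxylamine-quenched libraries, while OTUD7A stays readable. This is working knowledge from screens and lacks a controlled comparison behind it, but you should design around it.

Make the library, check conversion after 1 hour and withdraw the OTUD7B share before adding any hydroxylamine. Screen that share unquenched, starting at 50 µM compound and 0.5 µM protein in 25 mM HEPES pH 7.5 with 50 mM NaCl, for 24 hours at 4 °C. Include DMSO-only wells, reagent-only wells and the parent fragments. The OTUD7A share can keep its quench.

Do not divide one screen's percentages by the other's. Ester left in the unquenched wells can acylate protein amines and may create an apparent preference for OTUD7B, which is exactly the result you are hoping for.

Instead, remove multiple labellers and shortlist compounds that surpass their parents on OTUD7B. Purify those, measure them on both enzymes under identical conditions, and fund the six with the best confirmed preference.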